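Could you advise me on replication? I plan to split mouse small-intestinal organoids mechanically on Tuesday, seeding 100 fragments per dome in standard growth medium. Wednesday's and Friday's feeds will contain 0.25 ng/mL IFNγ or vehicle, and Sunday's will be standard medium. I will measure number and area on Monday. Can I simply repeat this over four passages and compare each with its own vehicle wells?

Whenever a test follows tissue disruption, I ask whether the cells will still be reacting to it. Tissue separated for RNA sequencing, even in the cold, makes stress transcripts that get mistaken for its normal output. The equivalent here is that 0.25 ng/mL IFNγ reduces establishment when it reaches newly broken fragments, a bias that repeats would merely reproduce.

That requires fresh injury, however, and the effect is absent after 90 minutes of cytokine-free recovery. Your fragments have from Tuesday until Wednesday. Your exposure also ends at four days, short of the five that can deplete stem cells.

Go ahead as planned. Average the wells within each condition, treat each passage as one paired replicate, and analyse number and area separately.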